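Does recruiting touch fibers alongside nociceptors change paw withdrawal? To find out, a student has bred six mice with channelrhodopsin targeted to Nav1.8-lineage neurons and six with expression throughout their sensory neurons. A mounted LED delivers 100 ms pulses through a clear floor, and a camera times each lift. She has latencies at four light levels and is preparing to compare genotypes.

Start from how a latency arises. Light depolarizes nerve endings, spikes reach the spinal cord, and the paw lifts once net excitation is sufficient. An abrupt onset packs those spikes into a synchronous volley. All four light levels share that onset, so all four can conceal the same difference.

If light rises slowly, touch input may have time to inhibit nociceptive signaling. This mechanism is untested and the behavioral evidence is limited, so she should check by giving each mouse both waveforms in counterbalanced order.

The ramp is I(t) = Imax × t/T, with T = 15 s, ending at withdrawal. Late responses need room to appear, so she should pilot an Imax that makes the quicker genotype respond in about 1–2 s, then use it for everyone.

A mouse might now alternate between early and late responses, which a median conceals. She therefore needs seven or more ramps per animal, at least two minutes apart, and should compare both medians and coefficients of variation (SD/mean), calculated mouse by mouse. Nonresponses belong to the slow tail, so they are counted and censored at 15 s.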